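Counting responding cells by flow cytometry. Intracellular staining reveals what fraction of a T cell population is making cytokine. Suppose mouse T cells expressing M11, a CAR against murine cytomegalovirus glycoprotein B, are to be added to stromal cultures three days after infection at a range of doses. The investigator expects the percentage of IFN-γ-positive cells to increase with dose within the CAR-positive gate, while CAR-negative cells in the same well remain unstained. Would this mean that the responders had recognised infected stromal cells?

Glycoprotein B is part of the virion envelope, so these wells offer the CAR its antigen on particles as well as on cells. Purified virions make mouse M11 cells produce IFN-γ and TNF-α in vitro without targets, and the response grows with virion dose. The cytometer identifies which T cells responded, but it does not record what triggered them. CAR-negative neighbours, irrelevant CARs and uninfected cultures would remain negative in either case. The expected result therefore shows a response to infected cells, free virus or both.

A narrower conclusion takes the following steps.

1. Test particles without stromal cells. Incubate 50,000 T cells for 24 hours with medium or purified virions at a multiplicity of infection of 0.5–8, then measure cytokines. Compare M11, irrelevant-CAR and non-transduced cells, with 1 μg/mL anti-CD3 and anti-CD28 as the positive control. A virion response limited to M11 shows that cell-free antigen is sufficient.
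2. Test what the cultures release. Place T cells in cell-free supernatant from infected and uninfected stroma, collected over the same interval as the coculture. An M11-specific response to infected supernatant shows that enough is released, although its absence does not exclude activation by virions concentrated near infected cells.
3. Stain intact infected cells to establish that glycoprotein B is accessible on their surface.
4. Offer the T cells virus-free targets expressing glycoprotein B, to test recognition of cell-bound antigen.
5. Measure specific lysis of infected cells, for example by release of virus-encoded luciferase after six hours. This is the only one of these steps that tests the CAR against infected cells. Luciferase release can miss an active CAR, so a negative reading does not rule out recognition.

A receptor can recognise both particles and cells, and for M11 the evidence supports both. Report the flow percentages as responses to the infected culture, and claim recognition of infected stroma when surface staining and specific lysis together support it.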